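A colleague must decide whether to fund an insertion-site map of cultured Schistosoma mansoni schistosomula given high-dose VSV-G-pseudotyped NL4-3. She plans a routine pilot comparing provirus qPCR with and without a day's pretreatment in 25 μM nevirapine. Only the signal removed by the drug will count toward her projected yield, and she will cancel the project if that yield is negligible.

Provirus PCR readings from intact schistosomula stay high under nevirapine, even though the vector integrates in untreated larvae. Her projection could therefore approach zero and cancel a feasible project.

The pilot should compare equal doses of DNase-treated vector, one active and one held at 65°C for two hours, measuring cDNA after 24–48 hours. It also needs a small junction library, with sites counted separately when the long terminal repeat's closing CA abuts host DNA, as integrase leaves it. She should fund the map if heating removes the signal and those sites appear.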